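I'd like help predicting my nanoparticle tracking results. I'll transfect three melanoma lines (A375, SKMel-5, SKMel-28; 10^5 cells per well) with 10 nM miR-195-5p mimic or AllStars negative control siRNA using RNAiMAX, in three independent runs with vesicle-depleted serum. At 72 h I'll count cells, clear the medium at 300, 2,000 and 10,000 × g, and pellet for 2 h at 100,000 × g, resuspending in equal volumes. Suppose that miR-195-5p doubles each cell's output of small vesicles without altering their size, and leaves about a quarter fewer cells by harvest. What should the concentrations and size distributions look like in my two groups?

I'll begin with what the instrument sees, which is particles per millilitre of resuspended pellet. With equal volumes, that tracks total output per well. Twice the output from three quarters as many cells gives 2 × 0.75, or 1.5 times the control concentration.

I wonder whether the harvest count misrepresents the cells that made those vesicles. Both groups start equal and diverge gradually, so the average deficit over 72 hours is less than a quarter. That could lift the ratio to roughly 1.6–1.7 if the doubling starts promptly, while a lag in the mimic's action would pull it down. Neither changes the picture much.

I also have to consider that tracking counts residual serum particles and RNAiMAX complexes, which can pellet alongside vesicles. Both groups receive the same serum, lipid and RNA dose, so this background should shrink the ratio without creating a difference. Cellular uptake and the clearing spins will remove some of it. A background a quarter the size of the control vesicle signal would turn 1.5 into 1.4, and one equal to it would give 1.25. It would need to be several times the signal to hide the increase. I'd expect some compression rather than disappearance, and a cell-free transfection well processed identically would gauge it.

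So I expect roughly 1.5 times the particle concentration in the miR-195-5p group in each line, and about twice the particles per harvested cell, with both figures somewhat lower if background is appreciable. Absolute concentrations will differ between lines. The size distributions should have essentially the same shape, probably peaking at roughly 100–150 nm with a tail towards larger sizes. The mimic curve should be taller, and the two should overlap once scaled to equal area.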